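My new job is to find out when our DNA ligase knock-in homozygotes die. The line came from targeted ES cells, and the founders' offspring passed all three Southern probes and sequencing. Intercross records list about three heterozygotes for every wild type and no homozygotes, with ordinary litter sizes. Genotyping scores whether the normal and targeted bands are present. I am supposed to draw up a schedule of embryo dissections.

These records arise from calling any pup with both bands a heterozygote. That works only if the targeted chromosome has lost its normal sequence. If recombination left a tandem duplication wider than the probed fragments, that chromosome supplies both bands, passes the original validation and makes homozygotes look heterozygous. Full litters with three quarters carriers would fit nicely, whereas lethality predicts two thirds carriers among survivors.

Before scheduling dissections, I will run digital PCR on the stored ear clips, with an amplicon beside the mutation that detects both versions. I will divide each pup's target/reference ratio by the wild-type ratio and double it. With clean replacement, everyone has two copies. With one retained normal copy, heterozygotes have three and homozygotes four.

Four-copy pups would mean the missing animals are alive in our cages, and I would sequence one's genome to define the rearrangement. If carriers have two copies at one normal to one mutant, timed matings become worthwhile. Until then, I will keep the word "lethal" out of the colony report.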